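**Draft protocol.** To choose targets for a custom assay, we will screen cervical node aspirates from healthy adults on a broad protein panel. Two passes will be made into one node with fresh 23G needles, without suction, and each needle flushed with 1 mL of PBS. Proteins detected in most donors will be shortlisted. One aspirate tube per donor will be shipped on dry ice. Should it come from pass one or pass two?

**Comments.** The shortlist applies a detection threshold to a droplet dispersed in about a hundred times its volume. In any screen of that sort, a meagre collection turns things that are present into things scored absent, which can do more harm than modest contamination.

Pass one may look cleaner, but it tends to give lower recovery and less agreement between donors. Since you require detection in most donors, you would drop usable targets. Pass two can be bloody, yet it contains many proteins undetectable in equally diluted blood. Its advantage rests on little evidence, and release of fluid by the earlier puncture is only a possible explanation, so keep the other tubes in reserve. Please revise as follows.

1. Flush each needle four times with 1 mL of ice-cold PBS, into separate tubes.
2. Spin at 400 g for five minutes and freeze the supernatants at −80°C, unpooled, since later flushes would weaken the signal.
3. For at least some donors, fill an identical needle with finger-prick blood and process it likewise. Apply the same detection rule to controls and aspirates.
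4. Record redness without excluding samples for it, and ship the first flush of pass two along with the controls.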